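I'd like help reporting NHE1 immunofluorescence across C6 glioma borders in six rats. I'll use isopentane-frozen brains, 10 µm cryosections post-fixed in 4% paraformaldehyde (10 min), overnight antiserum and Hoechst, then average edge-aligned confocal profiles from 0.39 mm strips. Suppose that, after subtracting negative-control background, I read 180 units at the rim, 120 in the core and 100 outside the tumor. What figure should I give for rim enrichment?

A cell at the tumor rim loses its blood supply when the rat is killed, and over the few minutes of dissection it runs short of ATP and acidifies. That can quickly change NHE1 activity and phosphorylation, but your antiserum reports the amount of protein, which turns over across many hours. Creating an 80% difference would require substantial regional synthesis or degradation, and there is too little time for either. Any movement between the membrane and vesicles stays within the cell, far below the scale of your profile.

Isopentane then freezes the cell in place. It thaws briefly on the slide, where soluble proteins might leak, but NHE1 is embedded in membrane, and formaldehyde penetrates a 10 µm section almost at once. Rim, core and surrounding brain then share the same fixation and overnight incubation. Some epitope may be lost, but a similar fractional loss cancels in the ratio, so the pattern should still represent the living tissue.

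At imaging, that cell is averaged with its neighbours, and tumor cells are more crowded than cell bodies in normal brain. Differences in cell packing and membrane content could contribute appreciably, which would matter for a claim about expression per cell. They do not invalidate enrichment per area of tissue. Dividing by Hoechst would answer a different question, and would be hard to interpret because much of normal brain's NHE1 lies in neuropil with few nuclei.

I would report rim NHE1 immunofluorescence as 1.8 times that of the tissue outside the tumor (180/100, or 80% higher), adding that it is 1.5 times the core value (180/120). Describe it as background-subtracted mean intensity per area, state the distance windows defining each region, and give the mean and spread of the ratios from the six rats.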